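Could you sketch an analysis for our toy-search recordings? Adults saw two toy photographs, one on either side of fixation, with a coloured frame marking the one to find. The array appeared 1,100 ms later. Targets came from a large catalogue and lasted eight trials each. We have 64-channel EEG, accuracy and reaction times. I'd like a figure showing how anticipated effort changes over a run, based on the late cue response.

When someone views an object photograph, the evoked waveform is largely negative, and its late stretch can be a frontocentral slow wave that dwindles with repeated viewing. Your curve could therefore slope upwards. Labelled as the late positive component (LPC), it would falsely imply mounting effort.

1. Settle the label first. With averaged mastoids and a 200 ms pre-cue baseline, combine sides and repetitions. Examine Fz, Cz and Pz alongside a 475–700 ms map. Centroparietal positivity points to an LPC, while sustained frontocentral negativity points to the slow wave.

2. For the slow wave, graph signed mean Cz voltage in that interval, explaining in the caption that higher values mean a smaller component.

3. Add separate panels for the N2 (200–250 ms) and N400 (350–450 ms). If the late effect mirrors the N400's trend and map, it may be lingering familiarity.

4. Test repetition by ANOVA with Greenhouse–Geisser correction, keeping trials one and two distinct.

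5. Compare with performance and contralateral delay activity (PO7/8 and P7/8, 300–1000 ms), since the slow wave's link to effort remains tentative.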